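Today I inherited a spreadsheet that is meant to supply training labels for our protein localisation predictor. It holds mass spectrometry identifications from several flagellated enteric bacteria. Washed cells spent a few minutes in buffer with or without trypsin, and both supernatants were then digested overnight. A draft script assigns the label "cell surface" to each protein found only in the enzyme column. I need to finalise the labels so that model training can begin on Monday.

That script could teach the model that secreted proteins are surface proteins. Soluble exports such as FlgM may appear only with trypsin, even against a thoroughly digested control, because the enzyme can change their release or recovery.

I will assign surface-anchored, secreted or cytoplasmic classes from independent evidence first, then compare columns. Trypsin-only secreted hits will keep their secreted label, with "protease-dependent recovery" noted, and unknowns will stay out of training. How general this effect is remains uncertain, so I will inspect known secreted proteins in each species, alongside ribosomal markers of lysis.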